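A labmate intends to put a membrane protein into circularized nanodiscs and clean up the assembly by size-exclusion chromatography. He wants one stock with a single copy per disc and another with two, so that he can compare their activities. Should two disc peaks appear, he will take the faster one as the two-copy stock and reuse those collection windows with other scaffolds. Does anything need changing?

Size-exclusion peaks arise because particles of different hydrodynamic size reach different amounts of the resin's pore space. For a nanodisc, that size depends on scaffold, lipid and shape as well as on the embedded protein. A second copy therefore need not make a disc elute sooner.

Human VDAC1 in cMSP1D1 with DMPC:DMPG shows the risk. On Superdex 200, its one-copy discs come off ahead of its two-copy discs. The latter share roughly the same window as mostly one-copy discs built with the smaller cMSP1D1ΔH5. Whether other proteins or recipes behave this way is unproven, so he should assume neither order.

He should store each peak separately. For a quick estimate, he can remove empty discs and quantify both proteins on SDS-PAGE against known loads. Since every disc has two scaffolds, doubling the protein:scaffold molar ratio gives the average occupancy. Single-particle cryo-EM of each peak then provides a direct count.

The revised plan is to count first, choose the stocks afterward, and repeat the count whenever the scaffold changes.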